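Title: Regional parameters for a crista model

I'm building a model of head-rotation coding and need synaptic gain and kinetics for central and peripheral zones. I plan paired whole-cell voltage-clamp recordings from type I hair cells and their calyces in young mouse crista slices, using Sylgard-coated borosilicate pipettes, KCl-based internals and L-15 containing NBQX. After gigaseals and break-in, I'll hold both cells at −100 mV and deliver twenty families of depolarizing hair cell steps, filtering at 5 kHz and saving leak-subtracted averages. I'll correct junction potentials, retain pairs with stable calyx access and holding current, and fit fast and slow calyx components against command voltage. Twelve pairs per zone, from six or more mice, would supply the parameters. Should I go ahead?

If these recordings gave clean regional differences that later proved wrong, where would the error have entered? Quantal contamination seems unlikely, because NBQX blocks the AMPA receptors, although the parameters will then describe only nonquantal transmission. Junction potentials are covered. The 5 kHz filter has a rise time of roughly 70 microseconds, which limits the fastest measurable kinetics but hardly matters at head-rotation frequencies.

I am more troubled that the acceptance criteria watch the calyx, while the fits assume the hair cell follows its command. An initial gigaseal does not guarantee an intact cell twenty families later. Would losing it simply silence the calyx? It might not, because the pipette would still be there, passing many nanoamps and able to deliver potassium by ionophoresis as the command goes positive. Its electric field could produce a fast component and the potassium a slow one. Both would be graded, time-locked and resistant to NBQX, even in a healthy calyx. Your parameters could then describe the pipette, with the telltale ohmic current already removed by leak subtraction.

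I would therefore keep all raw presynaptic sweeps, including small steps of about 10 mV in each family, and screen them before averaging. Reject families in which holding current jumps toward open-pipette values, membrane capacity transients disappear, or voltage-gated currents give way to a straight line through the origin. Shape matters most, since healthy type I cells also pass large currents. Go ahead using only the families that pass.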